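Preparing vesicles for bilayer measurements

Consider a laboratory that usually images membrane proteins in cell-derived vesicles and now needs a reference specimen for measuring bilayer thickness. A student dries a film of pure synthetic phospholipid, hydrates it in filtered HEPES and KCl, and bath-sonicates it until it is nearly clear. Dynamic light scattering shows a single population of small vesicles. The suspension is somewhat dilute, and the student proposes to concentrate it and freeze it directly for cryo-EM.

Whether vesicles need further purification depends on what shares their buffer. Those released from affinity resin after cell disruption can be accompanied by protease, residual proteins and small fragments. This material is the probable reason that such samples can show weak contrast despite extensive washing. They should be run over a size-exclusion column, and the void peak frozen, so that smaller components are left behind.

The student's suspension, however, was made from pure lipid and filtered buffer. It has never contained cell contents or protease, so this source of background is absent. A column would dilute the sample and risk losses with no such material to remove. Direct freezing is the right choice.

Concentrate the vesicles gently and glow-discharge holey carbon grids. Apply 2.5 µl at 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane. Screen the blot time, and try an ultrathin continuous carbon layer if few vesicles enter the holes. Measure bilayer thickness where intact vesicles lie well separated in thin ice.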